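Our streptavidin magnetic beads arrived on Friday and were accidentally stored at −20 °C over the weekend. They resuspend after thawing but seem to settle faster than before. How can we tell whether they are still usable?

Compare their binding with that of beads that have never been frozen. Streptavidin often survives one freeze, but the beads can aggregate or crack, and faster settling suggests clumping.

1. Vortex for 30 seconds, rotate for 20 minutes and inspect a diluted drop under a microscope. You want mostly single beads. If clumps remain, try a brief bath sonication of an aliquot.
2. Put that aliquot on the magnet. It should clear in the usual minute or two, while lingering brown haze suggests fragments.
3. Incubate equal amounts of frozen and good beads, say 10 µL each, for 30 minutes with a biotinylated protein or fluorescent oligo at about twice their stated capacity. The excess matters because a small load can hide lost capacity. Compare the bound material by gel or fluorescence. Without good beads, use the datasheet capacity as a rough guide.
4. Incubate another aliquot with unlabeled sample and wash as usual to check for increased background.

If they disperse, bind within about 20% of the reference and give clean background, I'd use them for routine pulldowns. Replace them if clumps or haze persist, or if they're intended for precious samples or quantitative proteomics.

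Mark the vial so that frozen and unfrozen beads don't get mixed within an experiment, and ask the supplier, who may have freezing data for that product.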